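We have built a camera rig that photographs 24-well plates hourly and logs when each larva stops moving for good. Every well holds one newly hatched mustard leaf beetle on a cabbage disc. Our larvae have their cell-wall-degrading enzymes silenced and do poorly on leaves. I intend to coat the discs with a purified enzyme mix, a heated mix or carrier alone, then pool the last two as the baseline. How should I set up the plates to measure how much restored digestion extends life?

Death times in larvae that cannot open plant cells can respond to tiny amounts of freely available protein. Your heated mix is such a protein source, however small it looks beside the cabbage's total, so expect its survival curve to lie between the others. A pooled baseline would blur feeding with catalysis.

Keep those controls separate and add wells given albumin at the same protein mass. Randomise all four treatments within each plate, with one wetting agent for all. Assay the heated mix for leftover activity, and the active mix both in carrier and in guts after feeding.

Choose well numbers for the gaps between neighbouring curves. If you anticipate final survival of 20% with carrier and 80% with enzyme, put both protein controls at 50%. For survival proportions a and b, 7.85 × [a(1−a) + b(1−b)]/(a−b)² gives 36 wells per treatment, at 80% power and two-sided 5% significance. Controls at 35% or 65% would require about 135. The effect has been little tested across species, so run trial plates first.

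In a Cox model stratified by plate, read catalysis from active versus heated mix, and the benefit of protein from albumin versus carrier.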